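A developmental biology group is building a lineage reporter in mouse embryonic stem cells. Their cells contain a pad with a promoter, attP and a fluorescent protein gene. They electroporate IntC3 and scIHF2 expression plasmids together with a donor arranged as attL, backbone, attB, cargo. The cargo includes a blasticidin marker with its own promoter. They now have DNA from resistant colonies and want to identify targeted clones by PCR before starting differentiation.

The standard screen would look for the junctions of attP × attB, but it can overlook targeted clones when the donor also contains attL.

**Question 1. Which map should the group draw first, and why?**

They should draw the whole donor inserted through attL. In human cells, IntC3 with scIHF2 favors this route over both the natural attB reaction and prior loss of the backbone. They open the circle at attL, line it up with attP and exchange arms. Since both sites have a P′ arm, POP′ and BOP′ are regenerated, and there is no attR. The predicted order is mouse flank, pad promoter, attP, backbone, unreacted attB, cargo, attL, fluorescent gene, mouse flank. Their independently driven marker suits this arrangement, but it can also work after random insertion, so resistance does not establish targeting.

**Question 2. How should they determine what each clone contains?**

They should also map whole-plasmid attB insertion and backbone-free insertion, then ask what lies next to each side of the pad. They pair a promoter primer separately with reverse primers at the starts of the backbone and cargo. They pair a reverse primer in the fluorescent gene separately with forward primers at the ends of those segments.

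Backbone upstream with cargo downstream indicates attL entry. The opposite pattern indicates attB entry, and cargo on both sides indicates a backbone-free insert. Candidates are subcloned, sequenced across both junctions and checked internally by PCR. A Southern fragment extending into the mouse flank tests copy number.

**Question 3. How far can they trust the preference in these cells?**

They must check it, because the evidence is thin and comes from another species and locus. If all n independent targeted clones share a route, its frequency has a one-sided 95% lower bound of 0.05^(1/n). Putting that bound above 80% would take 14 clones, all in agreement. Sister subclones count only once, and the conclusion applies to insertions recovered after selection under their own conditions.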